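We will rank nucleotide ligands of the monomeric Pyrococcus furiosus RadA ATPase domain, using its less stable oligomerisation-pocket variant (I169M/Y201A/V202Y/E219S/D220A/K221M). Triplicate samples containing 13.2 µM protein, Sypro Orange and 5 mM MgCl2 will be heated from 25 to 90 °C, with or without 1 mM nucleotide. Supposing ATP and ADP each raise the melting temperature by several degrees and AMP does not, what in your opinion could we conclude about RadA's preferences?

Let's start with what a shift means. A ligand raises the melting temperature when it binds the folded protein better than the unfolded one. We have about 75 nucleotides per protein and magnesium in excess, so neither is depleted by binding, and several degrees is a convincing signal.

Could the six mutations have changed the preference? They sit around the pocket that receives the neighbouring subunit's oligomerisation motif, which is separate from the Walker A loop and the adenine contacts. To mislead us, they would have to selectively abolish AMP binding or create ATP and ADP binding. Lowering overall stability does neither, and our pattern is just what an intact P-loop should give, since it grips mainly the β-phosphate, which AMP lacks. Modest affinity changes are possible, but a reversed preference is unlikely.

Next, could ATP turn into ADP during heating and borrow its shift? Converting most of it would take around 75 turnovers per protein, or roughly two a minute over half an hour at elevated temperature. Efficient hydrolysis needs a neighbouring subunit to complete the active site, which our monomer lacks. Uncatalysed hydrolysis should consume only a small fraction over that time. Unless the preparation carries a contaminating ATPase, ATP should remain the dominant ligand.

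So we can conclude that the isolated ATPase domain binds both ATP and ADP, while AMP binds much more weakly, if at all, at 1 mM. That points to the β-phosphate as a key determinant, with the γ-phosphate unnecessary for binding, and it very likely holds for the wild-type monomer too. Similar shifts don't order ATP against ADP, because they also depend on binding enthalpy and report binding near the melting temperature. We would use titrations, such as ITC, for that finer ranking. The filament's preference is a separate question, because its neighbouring subunit adds contacts to the nucleotide.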